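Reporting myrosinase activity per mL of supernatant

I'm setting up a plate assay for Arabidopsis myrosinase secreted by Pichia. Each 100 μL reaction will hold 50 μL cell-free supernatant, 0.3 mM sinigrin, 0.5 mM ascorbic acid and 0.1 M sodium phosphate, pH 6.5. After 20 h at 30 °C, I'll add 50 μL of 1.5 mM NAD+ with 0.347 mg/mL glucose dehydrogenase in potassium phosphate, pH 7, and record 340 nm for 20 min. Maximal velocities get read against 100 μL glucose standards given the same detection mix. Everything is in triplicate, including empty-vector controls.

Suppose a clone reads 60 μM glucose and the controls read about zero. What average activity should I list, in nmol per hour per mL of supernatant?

The straightforward calculation gives 6 nmol per hour per mL. A 100 μL reaction at 60 μM contains 6 nmol of glucose, with one glucose released per sinigrin hydrolysed. Dividing by 20 h and 0.050 mL of supernatant gives the activity. The detection mix needs no dilution correction, because the 100 μL standards receive the same addition.

What could undo this is the ascorbate, since a reducing agent carried into a redox assay might create or suppress signal. To do so, it would have to absorb at 340 nm, make or consume NADH, or appreciably inhibit the dehydrogenase. At most about 0.33 mM is present during detection. Ascorbate absorbs near 265 nm and negligibly at 340 nm, and it is much too weak a reductant to convert NAD+ to NADH. There is no peroxide or dye step for it to quench, as there would be in a glucose oxidase–peroxidase assay, and little reason to expect inhibition at this concentration. You are also measuring a rate, so constant background absorbance drops out. The empty-vector wells contain the same ascorbate and read about zero, confirming that it generates no apparent glucose.

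The glucose reading therefore holds, and it corresponds to a reasonable 20% conversion of the 30 nmol of sinigrin supplied. List **6 nmol h⁻¹ mL⁻¹ of supernatant**, averaged over 20 h at 30 °C and pH 6.5.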